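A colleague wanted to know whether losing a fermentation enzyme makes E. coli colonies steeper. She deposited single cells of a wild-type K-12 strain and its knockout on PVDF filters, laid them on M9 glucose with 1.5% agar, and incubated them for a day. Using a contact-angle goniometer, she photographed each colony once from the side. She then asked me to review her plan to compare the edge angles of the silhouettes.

One silhouette represents a colony only if all sides look alike. Her firm agar does not ensure that, because cells on top of the filter can still use their flagella, producing lopsided, inconsistent colonies. Her angles would partly reflect which side faced the camera.

I recommended deleting *fliC*, remaking the knockout in that parent, and comparing those two strains. This gives repeatable, axially symmetric colonies with *flu* and *fimA* left intact. Before trusting single views, she should rotate several 24-hour colonies and confirm that their silhouettes agree.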